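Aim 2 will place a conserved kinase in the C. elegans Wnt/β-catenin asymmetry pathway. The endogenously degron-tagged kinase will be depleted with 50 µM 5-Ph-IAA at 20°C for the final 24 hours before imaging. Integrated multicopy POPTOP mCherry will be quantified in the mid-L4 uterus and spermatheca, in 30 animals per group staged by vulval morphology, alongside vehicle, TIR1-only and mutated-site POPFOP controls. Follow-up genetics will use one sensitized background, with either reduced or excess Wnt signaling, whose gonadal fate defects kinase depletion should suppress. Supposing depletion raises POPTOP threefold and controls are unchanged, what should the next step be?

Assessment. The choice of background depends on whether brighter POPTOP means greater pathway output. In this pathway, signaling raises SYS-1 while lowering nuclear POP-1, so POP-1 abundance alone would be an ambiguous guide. POPTOP is a better guide only if its many synthetic sites respond to that balance as natural targets do. Does anything in the design establish this? Unchanged POPFOP points to an effect through the TCF sites, but that would also be seen if surplus nuclear POP-1 brightened the array while repressing real targets.

Logic goes no further than that doubt. What experiments with this reporter suggest, on limited evidence, is that it can rise along with nuclear POP-1 in the L4 uterus and spermatheca, and that loss of LIT-1, a pathway activator, can brighten it about as much as supposed here. The cause is untested and laboratories' results differ, so a lit-1 mutant shifted for the same final day should be imaged to see which way the signal moves locally.

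For now, the result means only that depletion raises the reporter, and picking a background from it risks testing the wrong direction. The next step is to measure gonadal nuclear GFP::POP-1 together with a fate readout such as seam cell number. More nuclear POP-1 and fewer seam cells would suggest that the kinase promotes signaling, calling for the excess-signaling background. The reduced-signaling background is warranted only if fates and localization indicate stronger signaling.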